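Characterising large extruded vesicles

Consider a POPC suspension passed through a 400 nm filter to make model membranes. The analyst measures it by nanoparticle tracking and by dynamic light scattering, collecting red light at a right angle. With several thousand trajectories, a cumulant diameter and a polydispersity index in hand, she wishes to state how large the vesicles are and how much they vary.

Each trajectory comes from one vesicle, while the scattering signal weights vesicles by brightness. Multiplying counts by thin-shell brightness nevertheless reconciles the means poorly and typically yields a relative variance two-fifths below the index, suggesting false uniformity. The weight probably trims both tails, since it peaks near 225 nm and vanishes near 350 nm.

Use the unconverted number fractions pᵢ, recovered by iterative maximum likelihood. Set their mean diameter, m = Σpᵢdᵢ, against the cumulant diameter, and Σpᵢ(dᵢ − m)²/m² against the index. This practice has a narrow empirical basis, so confirm it with your own preparations.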